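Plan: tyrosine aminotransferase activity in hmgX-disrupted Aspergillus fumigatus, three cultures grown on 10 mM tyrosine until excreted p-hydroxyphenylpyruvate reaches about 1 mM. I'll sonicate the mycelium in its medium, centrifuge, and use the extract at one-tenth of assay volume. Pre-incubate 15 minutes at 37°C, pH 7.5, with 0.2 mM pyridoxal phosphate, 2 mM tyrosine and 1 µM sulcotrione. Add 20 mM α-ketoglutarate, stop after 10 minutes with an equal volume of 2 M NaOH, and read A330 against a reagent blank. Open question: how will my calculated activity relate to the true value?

The assay measures p-hydroxyphenylpyruvate, which alkali and oxygen convert to p-hydroxybenzaldehyde, absorbing at 330 nm. Here that compound is already in the medium at 1 mM. Sonicating in the medium retains it, centrifugation leaves it in the supernatant, and tenfold dilution puts about 0.1 mM into the assay.

Little should disappear during pre-incubation. Sulcotrione inhibits its consumption by the dioxygenase, reverse transamination has little amino donor besides tyrosine, which merely regenerates it, and spontaneous decay should be modest. Non-enzymatic transamination by pyridoxal phosphate adds little and is covered by a complete reagent blank.

NaOH then converts old and new product alike. The carried-over portion, now 0.05 mM, contributes roughly 1 absorbance unit in a 1 cm cell, taking an extinction coefficient near 20,000 per molar per centimetre. The reagent blank contains none of it.

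The calculated activity will therefore be too high by roughly 10 µM per minute in the assay, or 0.1 U per mL of extract. This could exceed the true activity, and all three cultures would share the error. Wash the mycelium and sonicate it in fresh buffer, then subtract a zero-time blank containing each extract, with NaOH added before α-ketoglutarate and the same colour development time.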